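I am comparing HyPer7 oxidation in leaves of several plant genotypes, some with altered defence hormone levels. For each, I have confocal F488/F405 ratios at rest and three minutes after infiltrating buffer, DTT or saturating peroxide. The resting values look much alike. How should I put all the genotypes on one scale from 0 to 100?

First confirm that DTT lowers each genotype's ratio below buffer. It can oxidise the sensor in redox-altered plants, including salicylic-acid-depleted ones, and normal resting values give no warning. That inflated zero would understate oxidation.

Wherever DTT fails, co-express ascorbate peroxidase in the sensor's compartment, omit DTT, and accept this minimum only if it falls reproducibly below an enzyme-free control. Then compute 100 × (R − Rmin)/(Rmax − Rmin), using peroxide without added enzyme for Rmax. With no valid minimum, give everyone wild-type endpoints and say so. If maxima also differ, report ratios relative to wild-type mock.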